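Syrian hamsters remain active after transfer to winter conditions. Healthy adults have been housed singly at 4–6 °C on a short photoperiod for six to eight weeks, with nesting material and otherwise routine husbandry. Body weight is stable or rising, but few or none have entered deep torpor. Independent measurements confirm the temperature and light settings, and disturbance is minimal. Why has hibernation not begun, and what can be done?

The likeliest explanation is plentiful food. Syrian hamsters are facultative hibernators for which food shortage is a strong trigger, and when fed freely they commonly need about three months of cold and short days, sometimes four. Unlike ground squirrels, they normally lose weight before hibernating.

These animals have had the three weeks of cold needed before rationing. Aim for 115 to 135 g, slimming heavier ones on about 8 to 10 g of food daily, adjusted individually, since those above 140 g often hibernate poorly. Clear hoards, which defeat the ration, but provide a nest box and spot clean without discarding the nest. Then give 10 g one day, 5 g the next and 3 g daily thereafter. Most should start in roughly ten days. Timing may vary between colonies, and whether chow or richer sunflower kernels work better is uncertain, so try one food in half the animals first and follow weight, onset and arousals.

Animals that fail to arouse can die, so this needs explicit welfare approval, twice-weekly weighing, free access to water, daily breathing checks during torpor, and agreed weight and bout-length limits for rewarming and refeeding.

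If metabolism or spontaneous onset is the subject of the study, waiting is better because restriction becomes a confound. Continue to 12 to 16 weeks, let them hoard and weigh weekly, as a sustained fall is an encouraging sign.

Less often, the animals fail to respond to short days despite correct lighting. In males, the testes should be clearly regressed by about ten weeks, and persistently large testes identify poor prospects because testosterone inhibits hibernation. Check also that bouts are not being missed, using temperature loggers or a pinch of sawdust on the animal's back, which stays in place during torpor.

If few have started by four months, try a new cohort of young, lighter adults from a stock known to hibernate. Giving them about eight weeks of short days at room temperature first generally shortens the wait in the cold, but still allow three weeks of cold before rationing. Include spare animals, because some never hibernate even under good conditions.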